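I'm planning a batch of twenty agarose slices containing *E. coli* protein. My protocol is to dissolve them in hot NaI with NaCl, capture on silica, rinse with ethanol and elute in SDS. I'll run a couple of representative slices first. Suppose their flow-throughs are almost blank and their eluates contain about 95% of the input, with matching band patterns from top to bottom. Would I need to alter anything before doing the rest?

I should keep the protocol exactly as it is. Iodide-dissolved gel without reductant can give a blank flow-through and still yield little, probably because the protein stays on the silica. If my eluates were weak too, I would put 1% DTT or β-mercaptoethanol in the buffer before melting. But 95% in the eluate, measured against input and with the small bands present, leaves almost nothing to rescue. However the thiol works, it has no worthwhile gain to offer me. With that result, I'll process the remaining slices unchanged.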